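Plaque tests are meant to show whether a bacterial CRISPR defence stops phage. They display an intact defence well, but can score a weakened one as dead, probably because repeated infection cycles hide partial protection. The same bacteria can still reject plasmids.

Similarly, the dose of CX-5461 that triggers a stress response in well-fed cancer cells can fail without glutamine, although more drug succeeds. The reason is unknown. Both tests, set for vigorous responders, report feebler ones as negative.

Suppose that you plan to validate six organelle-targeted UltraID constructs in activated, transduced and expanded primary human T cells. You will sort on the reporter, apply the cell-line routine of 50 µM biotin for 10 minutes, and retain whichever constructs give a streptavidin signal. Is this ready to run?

An imported condition is deciding what counts as functional. Like the plaque test or the usual drug dose, this pulse can miss real activity: expanded T cells may show no labeling, perhaps because their own enzymes compete for biotin. You could discard six working constructs. As with the drug, keep the assay and strengthen the input.

1. Confirm each construct in a cell line with the short pulse.
2. Maintain T cells in normal biotin-containing medium.
3. Start them at 500 µM aqueous biotin for 16 hours at 37°C, or about 2 hours for time-resolved uses.
4. Judge each construct against untransduced and no-added-biotin controls, and check that viability, CD69 and cytokine production are unchanged.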